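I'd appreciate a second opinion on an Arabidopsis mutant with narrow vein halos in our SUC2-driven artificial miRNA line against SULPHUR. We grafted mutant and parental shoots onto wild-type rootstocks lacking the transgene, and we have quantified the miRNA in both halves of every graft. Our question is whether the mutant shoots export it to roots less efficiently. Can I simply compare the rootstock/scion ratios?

Your rootstock signal arises when miRNA made in shoot companion cells enters sieve elements and travels down the phloem. That route causes trouble when vein halos are used to judge local spread, because it can conceal defects in secondary plasmodesmata. Such questions call for an epidermal ATML1 reporter.

You are asking about export to roots, so SUC2 tests the right route. Go ahead and divide rootstock abundance by scion abundance for each graft, then compare genotypes. A consistently lower mutant ratio supports reduced export, with differences in supply taken into account.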